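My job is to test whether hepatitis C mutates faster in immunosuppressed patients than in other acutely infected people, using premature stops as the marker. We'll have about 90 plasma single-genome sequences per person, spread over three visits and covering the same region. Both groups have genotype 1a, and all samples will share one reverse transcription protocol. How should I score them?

People will ask about reverse transcription errors, but a shared protocol should add a similar background to both groups.

The harder matter is that I want to know how often something arises, and can only see how many carry it. Carriers outnumber origins whenever a change is passed on. Stop-bearing genomes can leave descendants, probably by borrowing proteins from intact genomes in the same cell. If that happens more in one group, I could mistake better survival of defective genomes for sloppier copying.

I'll therefore score origins. I'll begin by looking for APOBEC3-type editing at tryptophan codons. If it's present, those sites get a separate rate, and their repeats stay separate unless there is evidence of shared ancestry. At other sites, 90 genomes are far too few for coincidence to matter, so the same substitution at the same position counts once per person across all visits, unless it clearly arose in different founder lineages. I'll compare the groups on those counts, keeping every genome in the denominators.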